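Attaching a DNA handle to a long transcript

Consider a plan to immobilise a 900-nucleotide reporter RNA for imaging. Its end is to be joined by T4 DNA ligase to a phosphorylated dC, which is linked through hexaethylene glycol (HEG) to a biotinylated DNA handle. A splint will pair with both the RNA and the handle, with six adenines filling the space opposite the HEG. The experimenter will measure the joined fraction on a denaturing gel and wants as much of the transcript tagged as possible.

The bases that fill the space cannot be assumed to be inert. At a short model junction with HEG-tethered dC, six adenines give roughly 10 to 40 times less product than six thymidines, likely because they stay stacked and hold the ends apart. Two thymidines are the default there. A long RNA may behave differently, so the spacer should be checked before much transcript is committed.

Prepare four splints, with spacers of two thymidines, six thymidines, two adenines and six adenines. Start from 3.3 µM phosphorylated handle, 1.25 equivalents each of splint and RNA, and 4 µM ligase at 20°C. Hold ATP at or below 33 µM, because 1 mM lowers yield and leaves adenylated intermediate at the model junction. Run duplicates, include mismatched splints, and quantify free handle, its adenylate and product at 2, 6 and 20 hours.

Adopt two thymidines if they lead with good yield and reject the mismatch. Otherwise, screen one to eight thymidines alongside two adenines, and tag the transcript with the splint that best combines yield and mismatch rejection.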